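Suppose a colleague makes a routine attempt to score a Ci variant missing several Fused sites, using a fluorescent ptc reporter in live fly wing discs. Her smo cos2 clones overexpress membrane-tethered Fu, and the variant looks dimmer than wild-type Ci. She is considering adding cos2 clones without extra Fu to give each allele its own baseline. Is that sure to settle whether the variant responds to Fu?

Most people would first add just that baseline, since without it low basal activity can pass for a failed response. But no, it is not sure to settle the question. Without Cos2, this Fu can raise wild-type Ci while a responsive variant stays level or drops.

She should add the baselines, and also test both alleles in smo clones expressing activated Fu with Cos2 intact. She should then compare anterior-posterior borders with and without Fu kinase activity. If only wild type rises without Cos2, she should base her verdict on those last two tests.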